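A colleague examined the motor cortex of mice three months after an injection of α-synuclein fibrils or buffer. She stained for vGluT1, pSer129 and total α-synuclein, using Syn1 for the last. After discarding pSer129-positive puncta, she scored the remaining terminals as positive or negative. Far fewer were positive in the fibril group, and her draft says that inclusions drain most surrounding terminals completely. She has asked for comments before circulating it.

The claim of complete drainage needs confirmation with an antibody to a distant epitope. Syn1 binds residues 91–99, where the fibril core ends. If aggregation buries that stretch, protein that is still present will stain weakly. Discarding pSer129-positive puncta does not settle this, because aggregated protein need not be phosphorylated.

Her chosen readout is also the most fragile one. Moderate dimming can carry many terminals across a cutoff, so Syn1 can suggest that most are empty where a C-terminal antibody would show that most retain protein. I recommend the following revision.

1. Add an antibody against the C-terminus, such as Syn9027 (residues 130–140). Verify both antibodies on knockout sections if she can obtain them.
2. Take two adjacent series from every mouse and stain each for vGluT1 plus one α-synuclein antibody. This prevents cross-detection of primaries raised in the same host.
3. Move pSer129 to a third series, where it cannot compete with the C-terminal antibody.
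4. Draw terminal outlines using only vGluT1, and record background-subtracted α-synuclein intensity. Count terminals per area in case the terminals themselves are disappearing.
5. Derive a threshold for each antibody from its own negative control and keep it constant across groups.
6. Average within each mouse. For each antibody, give the positive fraction and the percent intensity loss, 100 × (1 − fibril mean / buffer mean).
7. Confirm that the antibodies label similar fractions in buffer mice, since a mismatch suggests unequal sensitivity. Then repeat the scoring at higher and lower thresholds.

The new draft should open with both intensity estimates. A fall in both would justify saying that terminals are depleted, while loss peculiar to Syn1 should be described as possible masking. Evidence for that mechanism is limited, and affinity could contribute. She should also acknowledge that truncation can remove the C-terminal epitope and that any claim about soluble protein requires biochemical fractionation.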